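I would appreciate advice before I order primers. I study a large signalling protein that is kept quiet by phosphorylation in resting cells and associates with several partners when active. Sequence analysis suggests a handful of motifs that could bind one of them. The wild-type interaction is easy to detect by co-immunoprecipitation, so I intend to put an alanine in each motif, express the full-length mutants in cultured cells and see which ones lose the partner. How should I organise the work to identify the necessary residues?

The detail that matters most is that cells can switch your protein off by phosphorylating it. Any of your substitutions might increase that phosphorylation, even from far away in the sequence. The partner would then disappear from the blot, and a dispensable residue would look necessary despite normal expression and solubility. You therefore need to see every mutation in a protein that cannot be switched off at that site.

First, look up the inhibitory site and verify its position in your isoform. If several sites are plausible, begin with those whose phosphorylation goes up as binding goes down.

Second, order primers to make each candidate mutation twice, once in wild type and once with the inhibitory site changed to alanine. Including the two parents, n candidates require 2n + 2 constructs. Build these before any multiple mutants or motif replacements, which would also need both versions.

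Third, process the whole set in one experiment. Probe each precipitate for bait, partner and the phosphorylated site. The site-specific antibody should give no signal with the inhibitory-site mutant.

Fourth, calculate partner divided by precipitated bait, and phosphorylation divided by precipitated bait. Judge each mutant against its own parent, because the uninhibited parent may already bind more strongly.

Fifth, classify the candidates. Increased phosphorylation with restored binding in the double suggests a regulatory effect. Incomplete restoration could mean both regulation and contact. Failure in both versions supports a contact, but you must still rule out misfolding. Finding one residue dispensable does not clear the rest of its motif.

Finally, test another partner for selectivity, and assay downstream signalling on its own. Restored binding does not guarantee function, and catalytic activity does not reliably report binding.

The evidence for this indirect effect is narrow, and its frequency is unknown. The paired constructs will show whether it matters for your protein.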